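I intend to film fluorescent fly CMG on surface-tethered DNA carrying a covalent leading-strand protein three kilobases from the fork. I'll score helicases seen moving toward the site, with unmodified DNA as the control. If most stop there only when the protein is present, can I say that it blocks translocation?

Obstacle assays often judge movement by an outcome that also requires loading, so enzymes that never start get counted as stopped. On short forks, a protein pre-bound through standard biotin-dT can halve unwinding, probably in this way. Those assays call for CMG first, roadblock second and ATP last.

That error needs unloaded DNA to count in the result, and yours doesn't. Every helicase you score is already travelling. Nor is your covalent obstacle liable to fall off, as streptavidin does from duplex biotin-dT.

So yes, you can. Attach the protein beforehand as planned, calculate the fraction of arriving helicases that stop at the site, and compare it with the same position on unmodified DNA.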